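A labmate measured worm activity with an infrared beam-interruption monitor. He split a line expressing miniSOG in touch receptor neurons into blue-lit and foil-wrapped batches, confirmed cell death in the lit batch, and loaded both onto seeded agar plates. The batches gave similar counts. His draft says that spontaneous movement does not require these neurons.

Matching counts can arise when both batches are already sluggish, because miniSOG in touch neurons can impair crawling without light. Foil cannot control for that. Before keeping his conclusion, he should run wrapped carriers beside wrapped, background-matched noncarriers, using undisturbed hermaphrodites on food, with a mec-4 loss-of-function mutant to verify that the monitor detects lethargy. If carriers score below noncarriers, his null leaves the question open. Not every lab sees this defect, so he needs to check it in his own stock.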